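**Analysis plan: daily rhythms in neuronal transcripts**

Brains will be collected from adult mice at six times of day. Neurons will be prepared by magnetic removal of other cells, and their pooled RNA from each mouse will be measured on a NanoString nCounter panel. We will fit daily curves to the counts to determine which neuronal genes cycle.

Residual endothelium or oligodendrocytes would contribute counts that curve fitting would misattribute to neurons. As purity varies among laboratories, a pilot will first measure yield and test by RT-qPCR whether sorting sharply lowers Cldn5, Pecam1, Olig2, Kcnj8, Aif1 and Gfap against Map2.

A clean result will leave the separation unchanged. Retained oligodendrocytes will trigger anti-O4 depletion before the cocktail. Retained endothelium will prompt a split-sample test of CD31 beads, whose benefit remains unquantified. If RNA falls below the assay's requirement, every time point will receive the same low-input preparation.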